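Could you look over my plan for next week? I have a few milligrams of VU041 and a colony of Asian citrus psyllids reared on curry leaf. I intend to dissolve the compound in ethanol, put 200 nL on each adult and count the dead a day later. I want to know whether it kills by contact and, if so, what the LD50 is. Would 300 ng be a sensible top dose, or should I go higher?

Keep that top dose, but add 0.01% Tween-80 to your ethanol. This surfactant makes topical VU041 more than ten times as potent against these adults. Without it, even far larger doses can fail, and you could use up your supply only to dismiss a working insecticide.

Make 100 µL of Tween-80 up to 10 mL with absolute ethanol, then dilute that 1:100 in ethanol. Dissolve VU041 in the resulting vehicle at 1.5 mg/mL and make four successive threefold dilutions, always in that vehicle so the surfactant stays constant. Your droplets will carry 300, 100 and roughly 33, 11 and 3.7 ng.

Chill the adults and dose the abdomen, using ten per dose in each of three cohorts. Give the controls the same ethanol and Tween-80 mixture, and expect fewer than 10% to die.

At 24 hours, correct the treated proportion dead, T, for the control proportion, C, as (T − C)/(1 − C). Fit the dose–response curve and report your LD50 as measured in ethanol containing 0.01% Tween-80.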